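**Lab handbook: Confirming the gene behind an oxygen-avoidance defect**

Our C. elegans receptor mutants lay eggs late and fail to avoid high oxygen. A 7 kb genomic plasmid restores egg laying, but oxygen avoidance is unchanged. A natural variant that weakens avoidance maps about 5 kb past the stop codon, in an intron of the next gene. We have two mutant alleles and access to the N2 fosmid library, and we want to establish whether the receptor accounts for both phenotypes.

1. Check both alleles and test complementation, because failed rescue is hard to interpret without independent genetic evidence.
2. **Start with overlapping fosmids covering about 25–40 kb on each side of the receptor.** This choice matters most. One clone spanning gene and variant can miss distant elements, since mapping reveals only what differs between strains. Keep the upstream flank long and include the entire neighboring gene.
3. Co-inject at about 10 ng/µL per fosmid with a fluorescent marker. The overlaps let the clones recombine within the array.
4. Inject single fosmids, the plasmid and marker alone in parallel. These show whether the combination is needed and whether the marker shifts behavior.
5. Score at least three lines per mixture in at least three assays, because arrays vary. Score both phenotypes, since they may depend on different tissues.
6. If only the combination rescues, trim each end, as the suggested distances rest on one locus and are not minima. Test a receptor-disrupted version to exclude neighboring genes.
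7. If nothing rescues, widen the span or add complex genomic carrier DNA, which can reduce silencing.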